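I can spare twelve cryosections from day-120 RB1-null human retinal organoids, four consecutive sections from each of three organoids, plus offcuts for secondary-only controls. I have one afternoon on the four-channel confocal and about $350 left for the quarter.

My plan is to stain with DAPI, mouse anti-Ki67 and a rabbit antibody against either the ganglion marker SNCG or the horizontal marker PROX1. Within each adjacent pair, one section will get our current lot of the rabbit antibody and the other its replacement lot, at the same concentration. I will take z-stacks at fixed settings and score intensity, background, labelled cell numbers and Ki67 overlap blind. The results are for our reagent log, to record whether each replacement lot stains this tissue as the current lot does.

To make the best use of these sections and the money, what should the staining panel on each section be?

DAPI, Ki67 and one rabbit marker leave a channel free, so the question is whether filling it would improve the log entry. All that entry needs to say is whether each replacement lot behaves like the current one.

The Ki67 cells in RB1-null organoids at day 120 probably include progenitors and proliferating cone precursors, and PROX1 need not be confined to horizontal cells. A cone or progenitor marker would matter if I were claiming which lineage divides. Here, though, adjacent sections should offer both lots much the same cells. If a new lot starts labelling extra dividing cells, I expect to see that in the counts and Ki67 overlap without knowing their identity.

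Ganglion cells tend to die off in older organoids, so SNCG could be sparse, and debris in the core could bind antibody. DAPI already lets me tell intact nuclei from pyknotic ones, and the secondary-only offcuts will show autofluorescence and secondary binding. A pair with no convincing positive cells would be uninformative, but another stain would not put those cells back.

Could I get more comparisons by putting SNCG and PROX1 together? Both are rabbit, so I would need direct conjugation or sequential blocking, which changes the staining I am trying to check. Buying one in another species would use most of the money on a comparison I do not need, since the current lot is already my reference.

Differences between organoids could be large, but each comparison stays within one organoid. Four sections give one SNCG pair and one PROX1 pair, so each antibody gets three paired comparisons. Matched concentrations, fixed settings and blind scoring cover the obvious technical biases. I am fairly confident that this will reveal a practically important lot change, though it could miss a subtle one. Twelve sets of z-stacks will also fill the afternoon as it is.

I will go ahead with DAPI, mouse anti-Ki67 and the one rabbit antibody on each section. The fourth channel stays empty and the $350 stays unspent.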